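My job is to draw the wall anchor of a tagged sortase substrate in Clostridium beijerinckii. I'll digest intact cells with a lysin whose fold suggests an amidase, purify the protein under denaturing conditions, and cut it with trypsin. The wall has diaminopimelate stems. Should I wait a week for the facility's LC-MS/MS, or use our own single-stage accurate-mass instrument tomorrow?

Loose wall fragments clinging to the protein would be most people's concern, but denaturing purification should remove them.

What bothers me is resting a structure on one number. Different substances can give the same reading, and I'd naturally name the one I had predicted. People measuring DNA damage get caught when fluorescent contaminants travel with DNA through a gel and are mistaken for attached label.

For me, the convincing band would be an extra 372.164 Da. I'd call it a tripeptide beginning with L-Ala, though a tetrapeptide minus that residue has an identical formula. My drawing would have its alanine on the wrong end, however good the calibration.

I'll wait for the facility. The presumed amidase CD27L releases anchors from intact C. difficile that can begin at D-Glu and finish with alanine. No one knows which enzyme trims them, so my system needs its own test. I'll submit candidates with and without L-Ala and request fragmentation. Trimming should give losses of 129.043 and 89.048 Da, and the tripeptide 71.037 and 200.080 Da. I'll require several consistent ions that the protein's own residues can't account for.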